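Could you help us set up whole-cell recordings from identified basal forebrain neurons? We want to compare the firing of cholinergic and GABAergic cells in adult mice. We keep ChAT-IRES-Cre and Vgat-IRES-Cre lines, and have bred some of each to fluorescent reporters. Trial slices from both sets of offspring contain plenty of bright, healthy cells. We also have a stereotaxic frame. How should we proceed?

Keep the ChAT cross, subject to staining, but label your GABAergic cells with virus.

A reporter stays on in any cell that has ever made Cre, even during development. With ChAT-Cre this seldom causes trouble here: specificity is usually in the high nineties, about as good as adult viral labeling. A Vgat cross, though, can light up more than half of the local cholinergic neurons, so your two groups could overlap. Adult injection labels only a few percent of them.

1. Obtain a fluorophore-only, Cre-dependent AAV, such as serotype 10 hSyn-DIO-mCherry. Start at a few times 10^12 genome copies per ml.
2. Choose atlas coordinates and confirm them with a pilot injection.
3. Deliver about 30 nl on one side in Vgat-IRES-Cre mice around eight weeks old. Include Cre-negative littermates and a few animals for histology.
4. Wait four weeks. The Cre-negative brains should be essentially unlabeled. If they are not, reduce the titer or switch batches.
5. Verify the viral label by in situ hybridization for Vgat, and stain for ChAT to look for cholinergic contamination.
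6. Immunostain the ChAT cross for ChAT too. In your recording region, divide double-labeled cells by all reporter-positive cells, aiming for at least 95%. Inspect every crossed mouse and reject any with obvious off-target expression. If the cross fails, use the same viral procedure for that driver and stain again.
7. Once these checks pass, cut 250 µm coronal slices in cold NMDG solution. Patch fluorescent cells away from any injection track, filling them with biocytin for later identification.

Should you later add virally delivered chemogenetic receptors, label the controls virally as well so that you sample the same population.

Experience with these lines differs between labs and between animals, so let your own histology settle the choice.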